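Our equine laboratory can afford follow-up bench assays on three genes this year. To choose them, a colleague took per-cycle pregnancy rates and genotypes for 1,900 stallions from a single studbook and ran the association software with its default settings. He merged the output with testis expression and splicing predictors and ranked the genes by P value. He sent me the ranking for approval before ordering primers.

I advised waiting, because his additive scan could bury genes that impair fertility only in homozygotes. He should also fit 1/0/0 and 0/0/1 codings, choose the smaller P value per variant, and negate 1/0/0 effects. Where these give stronger peaks, the unfiltered recessive statistics belong in both S-PrediXcan and colocalization. He objected that the predictors use dosage. They can stay, since one haplotype can change RNA with each copy while lowering fertility only with two. The combination is approximate, so he should check off-peak inflation and fund only significant genes that colocalize.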